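A lymphatic physiologist would naturally assume that a pressure gradient which quiets a short piece of rat vessel will quiet a longer piece too. Usually it doesn't, although the longer piece is healthy. Its extra resistance probably cuts the flow until the lining feels too little shear to signal.

Someone studying pain might likewise take the filaments used on a rat's paw and press them against its chin while it feeds. Often even the stiffest draws no flinch, yet a stronger filament does. These two cases have no machinery in common. What they share is a borrowed test strength, which turns "needs more" into "cannot".

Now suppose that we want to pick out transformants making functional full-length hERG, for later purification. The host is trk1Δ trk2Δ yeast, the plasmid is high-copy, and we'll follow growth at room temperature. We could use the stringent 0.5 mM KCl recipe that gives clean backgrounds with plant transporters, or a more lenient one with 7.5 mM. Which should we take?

The stringent recipe is borrowed, just as the gradient and filaments were. Potassium is our stimulus, growth is our flinch, and hERG may well be the reluctant responder. It opens on depolarisation, so the strongly negative yeast membrane probably keeps it mostly closed. We would risk throwing away every good transformant.

Notice where the comparison stops. With vessels you can switch to shorter segments, but we need this particular channel. Nor can we raise potassium freely, because the host eventually grows unaided.

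So start with 7.5 mM. hERG can rescue at about 5–10 mM when 1 mM or less gives nothing. Laboratories disagree in their results, so first run hERG and empty vector through a series from 0 to 100 mM, closely spaced around that window. Then select just below the point where empty vector starts to grow, once you've seen hERG reproducibly outgrow it there.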